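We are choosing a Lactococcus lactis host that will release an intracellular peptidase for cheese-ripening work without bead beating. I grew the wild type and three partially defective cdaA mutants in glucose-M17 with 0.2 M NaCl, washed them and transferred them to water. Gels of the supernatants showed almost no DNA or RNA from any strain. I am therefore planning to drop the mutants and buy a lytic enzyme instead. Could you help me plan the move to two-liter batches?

Repeat the host selection before scaling up, because your medium may have hidden the trait you want. Both glucose-M17 and added salt can leave low-c-di-AMP cells resistant to water, even after washing.

1. Use your current medium only for maintenance. Inoculate every strain 1:100 into unsalted broth made with 13.3 g glucose, 13.3 g yeast extract and 10 mL of 0.1 M K2HPO4 per liter. This is the decisive change.
2. Include a second culture of each mutant with 0.2 M NaCl as a rescue control. If a mutant requires salt, compare it with the wild type at the minimum that allows growth.
3. Grow statically at 30°C to an OD600 around 0.5, then repeat your water treatment and gel. Check the washes for premature release.
4. Shortlist mutants whose bands exceed the wild type's and weaken after salted growth.
5. Measure released peptidase activity against a bead-beaten sample, then scale up the best host in the same final medium.

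The medium effect rests on sparse, qualitative evidence and does not guarantee useful enzyme yields. Let step 5 decide whether you buy the lytic enzyme.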